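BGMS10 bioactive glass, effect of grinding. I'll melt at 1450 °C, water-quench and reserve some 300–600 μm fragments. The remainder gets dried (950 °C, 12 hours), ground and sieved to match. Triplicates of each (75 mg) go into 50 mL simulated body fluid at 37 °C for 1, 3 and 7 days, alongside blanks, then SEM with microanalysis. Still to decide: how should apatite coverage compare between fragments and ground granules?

Twelve hours at 950 °C goes far beyond drying. BGMS10 resists crystallisation unusually well, but it does crystallise at roughly 880–930 °C, so this hold should sinter and substantially devitrify it. Only the ground batch gets heated, so I would be comparing glass with glass-ceramic.

I expect apatite to appear later and more patchily on the ground granules, because crystallisation generally slows ion release and silica gel formation. The gap may narrow by day 7, but no difference could be attributed to grinding. I'll instead dry everything at about 110 °C before splitting, and confirm by X-ray diffraction that both batches are amorphous. At matched size, coverage should then be similar.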